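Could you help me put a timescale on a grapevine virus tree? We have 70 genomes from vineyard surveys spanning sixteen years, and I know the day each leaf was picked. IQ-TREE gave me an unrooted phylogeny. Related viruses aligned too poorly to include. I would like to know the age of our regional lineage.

The usual first move is TreeTime, or rtt followed by node.dating. Both routes choose the root by root-to-tip regression, which treats related samples as independent. It can pick the wrong branch even under a strict clock, forcing durations that conflict with substitution counts. A high R² does not rule this out.

Let the dating fit find the root instead. Multiply your per-site branch lengths by alignment length, then run BactDating with `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. LSD or treedater with root search enabled will also do. Read the lineage's age from that fit.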